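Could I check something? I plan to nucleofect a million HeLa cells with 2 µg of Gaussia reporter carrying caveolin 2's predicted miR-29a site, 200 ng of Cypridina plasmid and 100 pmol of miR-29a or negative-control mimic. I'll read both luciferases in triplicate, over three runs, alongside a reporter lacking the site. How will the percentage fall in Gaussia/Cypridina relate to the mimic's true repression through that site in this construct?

The percentage fall relative to the control mimic should be a good estimate of miR-29a's repression through that site, within your run-to-run error. I did wonder whether 100 pmol of synthetic RNA could depress the ratio regardless of sequence, but the control cells get the same load, so that effect divides out. Cypridina corrects for differences in delivery and cell number, and any effect of miR-29a on the backbone or on Cypridina would also appear with the reporter lacking the site. If that reporter stays flat, a 40% fall means about 40% repression by the added mimic. If it shifts, divide your site reporter's fold change by its fold change.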